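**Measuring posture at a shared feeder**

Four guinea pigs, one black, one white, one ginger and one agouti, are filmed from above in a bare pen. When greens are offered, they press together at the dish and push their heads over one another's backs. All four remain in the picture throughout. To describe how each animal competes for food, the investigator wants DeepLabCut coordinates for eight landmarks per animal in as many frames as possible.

Create a single-animal project (`multianimal=False`) and define a body part for each combination of individual and landmark: `black_nose`, `ginger_nose`, and so on, making 32. Label all four animals by coat, including many frames at the dish.

Multi-animal mode must assemble detected points into individuals, and it drops points when bodies overlap. Extra labeling barely helps. Single-animal mode predicts every named point, so it can recover more correct ones, although it may also misplace more. The evidence is mostly from mice, so check what fraction of hand-labeled points it recovers in held-out feeding scenes.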